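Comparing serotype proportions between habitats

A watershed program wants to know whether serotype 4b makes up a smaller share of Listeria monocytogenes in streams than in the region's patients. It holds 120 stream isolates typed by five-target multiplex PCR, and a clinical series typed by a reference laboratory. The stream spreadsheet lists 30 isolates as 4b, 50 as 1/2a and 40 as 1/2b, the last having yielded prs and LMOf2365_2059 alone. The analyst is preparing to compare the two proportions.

The comparison depends chiefly on the 40 isolates entered as 1/2b. Their pattern is also produced by 4b strains of ST782, which lack LMOf2365_1900, and by 1/2a strains that have lost lmo0737 and acquired LMOf2365_2059. Both occur in surface water. If every hidden 4b is counted as 1/2b, streams may falsely appear poor in 4b. These 40 alone allow the stream share to lie anywhere from 30/120 to 70/120. Repeat reactions cannot narrow that range, since the bands describe gene content correctly.

Begin by separating PCR profile, final serotype and supporting method in the spreadsheet. Flag any isolate combining prs, lmo0737 and LMOf2365_2059. In pure culture this suggests 1/2a, or the 4b variant IVb-v1 when LMOf2365_1900 is also present.

Next, sequence the 40 and any flagged isolates. Assign serotypes by core-genome multilocus sequence typing (MLST) alongside serotyped references, disregarding automated PCR-serogroup output. Lineage II placement exposes the 1/2a strains, but ST782 shares lineage I with true 1/2b and must be recognized by clone. Full serology is an alternative, with O antigens revealing 4b and H antigens revealing 1/2a. On a small budget, screen by seven-locus MLST or additional lineage-specific and 4b-specific targets, bearing in mind that these markers may also move.

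Resolve disagreements in favor of serology or the core genome. Examine flanking genes before accepting that a marker is missing from an assembly, and do not presume that one sequence type has one band pattern. Check how the clinical series was typed, since exceptions occur in patients too.

Finally, recount and compare. List unverified isolates as "PCR profile IIb, serotype unconfirmed," and run the comparison with them counted first as 4b and then as non-4b. No general correction factor exists, so report the local error rate: reassigned isolates divided by 1/2b-profile isolates independently checked.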